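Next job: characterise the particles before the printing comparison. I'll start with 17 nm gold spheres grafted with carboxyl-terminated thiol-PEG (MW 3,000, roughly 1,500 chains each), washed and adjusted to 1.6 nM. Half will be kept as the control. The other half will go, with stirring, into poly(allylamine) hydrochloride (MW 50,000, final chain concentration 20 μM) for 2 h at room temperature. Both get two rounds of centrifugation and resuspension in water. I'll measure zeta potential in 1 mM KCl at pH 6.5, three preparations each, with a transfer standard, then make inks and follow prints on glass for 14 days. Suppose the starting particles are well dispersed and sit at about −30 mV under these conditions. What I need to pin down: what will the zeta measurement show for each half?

Zeta potential is derived from the electrophoretic mobility of whatever scatters the light, and here it reflects the charge near the outside of the polymer layer. At pH 6.5, the terminal carboxyl groups are mostly ionised and poly(allylamine) is substantially protonated, so adsorption is favourable and can reverse the sign.

Too little polymer would leave patchy, nearly neutral particles prone to bridging. However, 1.6 nM particles with 1,500 chains each supply only 2.4 μM carboxyl groups. The polymer has about 535 repeat units per chain, so 20 μM supplies roughly 11 mM amine. That is over 4,000 amines per carboxyl group, or 12,500 polymer chains per particle, when a few chains would match the surface charge. Even with partial protonation, the supply is ample. Adding the particles to this excess with stirring also favours coating before bridging, and two hours is sufficient.

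Free polymer might conceivably give a positive reading of its own. If each wash leaves roughly 5% of the liquid, the initial 1 mg/mL falls to about 2.5 μg/mL, which scatters far less than the gold and adds little to the ionic strength of 1 mM KCl. Had adsorption failed, the gold would therefore still read negative. Water washes are unlikely to remove chains held by many electrostatic contacts. Residual polycation could contaminate a shared cell, so the controls are best run first or in their own cell.

The control should remain near −30 mV, and the treated half should show clear charge reversal, at roughly +30 to +50 mV, with the exact magnitude depending on the adsorbed layer. That result would support successful poly(allylamine) coating and provide the intended negative and positive particles for the printing comparison.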